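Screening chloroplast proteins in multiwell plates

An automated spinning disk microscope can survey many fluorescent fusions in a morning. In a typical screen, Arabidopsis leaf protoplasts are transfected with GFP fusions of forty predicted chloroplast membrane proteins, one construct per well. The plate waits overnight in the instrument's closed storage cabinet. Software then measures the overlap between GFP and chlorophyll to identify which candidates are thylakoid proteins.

Such a screen needs light after transfection. Chloroplasts keep importing protein in a dark cabinet, but thylakoid delivery can stall, so true thylakoid proteins may score as stromal. Prepare duplicate plates and hold them at 22 °C for 12 hours, one at growth light intensity and one dark. Schedule this during the donor plants' day. Where a fusion joins chlorophyll only in light, and a soluble stromal control stays separate, take its destination from the lit plate. Evidence for this requirement comes from one overexpressed protein, so compare both plates for every candidate.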